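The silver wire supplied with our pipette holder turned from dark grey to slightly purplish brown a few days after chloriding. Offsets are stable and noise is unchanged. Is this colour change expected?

Yes, that's normal. Silver chloride is light sensitive and turns purplish or brownish as tiny amounts of metallic silver form in the coating. With stable offsets and unchanged noise, you can carry on using it.

Rechloride when the offset starts drifting or you see shiny silver where pipettes have scraped the coating. Lightly fire-polishing the back ends of your capillaries helps it last longer.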